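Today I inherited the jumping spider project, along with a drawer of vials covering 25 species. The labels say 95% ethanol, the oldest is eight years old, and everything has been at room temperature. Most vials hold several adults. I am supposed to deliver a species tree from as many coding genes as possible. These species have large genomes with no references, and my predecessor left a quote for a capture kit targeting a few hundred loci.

That kit would confine me to its baits, when this drawer could give me thousands of shared single-copy genes through RNA. Warm storage in strong ethanol need not ruin transcripts, and broken ones still assemble where they overlap. I'll start with three spiders, one from the oldest vial, leaving vouchers behind. Each gets blotted, ground whole over liquid nitrogen, and extracted in TRIzol with glycogen. Good extracts go on to low-input cDNA amplification and sequencing. I'm aiming for about 90% BUSCO recovery, and capture can wait as my fallback.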